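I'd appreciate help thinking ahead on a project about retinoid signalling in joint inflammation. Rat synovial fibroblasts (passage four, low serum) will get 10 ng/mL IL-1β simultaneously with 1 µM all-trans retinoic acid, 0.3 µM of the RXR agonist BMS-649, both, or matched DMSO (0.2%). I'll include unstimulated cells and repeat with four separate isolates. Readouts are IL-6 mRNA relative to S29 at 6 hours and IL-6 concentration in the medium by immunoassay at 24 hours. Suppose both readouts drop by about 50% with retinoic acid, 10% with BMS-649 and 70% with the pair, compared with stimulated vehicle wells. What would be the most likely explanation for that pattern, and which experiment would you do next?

I'll start with where the logic of pairing these ligands comes from. It was largely worked out in reporter systems and established cell lines, and it assumes that both receptors are present, the ligands keep their selectivity and the cells stay healthy. Synovial fibroblasts express RARs and RXRs, and passage four should leave few macrophages, so the material broadly fits. Low serum raises free retinoid, which makes me wonder about toxicity. However, cell loss would have to be substantial to halve secreted IL-6, and it would hardly explain a matching fall in normalized mRNA at six hours. That is unlikely at these doses.

The less secure assumption is that retinoic acid acts only through RAR. At 1 µM it is far above receptor saturation, can partly isomerize to the RXR-binding 9-cis form, and may affect kinase signalling. Isomerization would tend to shrink the added benefit of BMS-649, so it explains this pattern poorly. A receptor-independent action remains possible, because nothing here tests receptor dependence directly.

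Then I check the arithmetic. Independent effects would leave 0.5 × 0.9, or 45%, of the IL-6, whereas the pair leaves 30%. That suggests modest cooperation, provided the gap holds within each isolate. It is what I would expect from RAR–RXR heterodimers, in which an RXR agonist does little until RAR is occupied.

My likeliest explanation is therefore RAR-led suppression of IL-6 expression, enhanced by RXR ligation, perhaps through interference with AP-1 or NF-κB. Next I would repeat the four treatments with and without a pan-RAR antagonist such as AGN193109, in excess over a lower, still effective retinoic acid dose. I would add the RAR agonist TTNPB and measure Cyp26b1 or Rarb induction to confirm blockade. If TTNPB mimics retinoic acid and the antagonist removes both the suppression and the BMS-649 increment, the explanation holds. Suppression that survives verified blockade would point to an RAR-independent route.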